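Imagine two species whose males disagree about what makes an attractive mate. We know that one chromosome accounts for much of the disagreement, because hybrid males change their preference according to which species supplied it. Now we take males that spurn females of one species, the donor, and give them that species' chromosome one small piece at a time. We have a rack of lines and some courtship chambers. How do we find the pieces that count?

Your most important choice is the female. Think of rejection as a door with several locks. One segment may open one lock, but offer a pure donor female and the door stays shut, so you record zero. An F1 hybrid female can carry the donor's signal while presenting weaker barriers, and now one segment has a chance to show.

Run a pilot to see that she has that signal, that ordinary males court her occasionally, and that the whole donor chromosome makes her the favorite. Do check, because this design has only a short record. If males already court donor females appreciably, you don't need her.

Then give half of every line F1 females and half recipient-species females. Take the first courtship fraction minus the second, and look for positive values, using Fisher's exact test with Holm correction.

Why subtract within a line? Because males carrying a duplication can be much less eager overall. Beside duplication-free males, they may all look changed. Beside the other lines, a reversed preference stands out.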